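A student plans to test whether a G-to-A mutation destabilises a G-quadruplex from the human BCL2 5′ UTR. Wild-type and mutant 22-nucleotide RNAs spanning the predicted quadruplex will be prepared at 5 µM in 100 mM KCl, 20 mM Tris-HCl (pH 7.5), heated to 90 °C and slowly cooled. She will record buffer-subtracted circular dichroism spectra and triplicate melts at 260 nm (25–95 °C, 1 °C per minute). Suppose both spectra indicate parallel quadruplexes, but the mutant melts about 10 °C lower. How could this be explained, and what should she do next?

A quadruplex is held together by stacked guanine tetrads, each joined by Hoogsteen hydrogen bonds, with potassium coordinated between them by the guanine carbonyl oxygens. Adenine lacks that carbonyl and cannot make the same bonds. Replacing a core guanine therefore leaves an incomplete tetrad, or forces the RNA to use other guanines at the cost of a bulge or longer loop. Any of these can remain parallel, giving a similar spectrum but a lower melting temperature.

Could omitting the flanking sequence have created the difference? Both RNAs have the same ends, concentration and buffer, so the shift is attributable to the one changed base. Flanks might alter folding in the full transcript, but her question concerns the quadruplex itself. A 10 °C shift is also far beyond typical replicate scatter of roughly 1 °C.

She should next record cooling curves to confirm reversibility and extract folding energies, then compare wild-type and mutant full-length UTRs in a translation reporter to explore the consequences. The mutation destabilises the quadruplex while preserving its parallel fold, most likely by disrupting a tetrad.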